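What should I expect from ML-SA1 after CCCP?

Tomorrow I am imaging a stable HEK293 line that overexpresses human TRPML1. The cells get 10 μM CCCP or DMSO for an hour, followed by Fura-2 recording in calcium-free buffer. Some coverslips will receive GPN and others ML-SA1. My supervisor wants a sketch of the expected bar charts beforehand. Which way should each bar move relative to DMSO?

Best answer: Draw GPN lower and ML-SA1 higher. CCCP generates ROS that keep TRPML1 partly active, draining some lysosomal calcium while sensitizing the channel to agonist. Drawing both bars lower would overlook that gating change, which matters even in an overexpressing line.

Release is roughly proportional to channel count × open probability × driving force. Purely as arithmetic, twice the open probability with three-quarters of the driving force gives 1.5 times the release. Opposing bars would thus suggest a continuously active channel. Measure the actual sizes, and keep ML-SA1 below saturation so an increase can show.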